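Shuffle the connection strengths in a trained spiking network, watch performance collapse, and you might declare that learned wiring explains the whole benefit of training. But shuffling probably destabilises activity as well. A random network with the right balance of excitation and inhibition can perform almost as well as the trained one.

Now consider ATG2A, a protein that bridges membranes and passes lipids between them. A mutant built to stop the passing may also weaken the bridging, so its failure overstates the case for lipid transfer. In both examples, two things can break while only one takes the blame.

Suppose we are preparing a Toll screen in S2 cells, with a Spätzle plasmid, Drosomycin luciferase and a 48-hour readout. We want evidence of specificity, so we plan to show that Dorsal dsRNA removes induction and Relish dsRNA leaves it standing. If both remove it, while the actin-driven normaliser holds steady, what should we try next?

Ask what else our intervention might remove, because a component assigned to one process may be needed by another. Silencing Relish is our shuffle, or our mutant. We aim at Imd signalling, and take for granted that the promoter can still answer Toll, just as others took stability or bridging for granted. If it cannot, we will blame Imd, suspect contamination, and perhaps abandon a working assay.

You could not deduce this from the pathway diagram, but Spätzle-induced Drosomycin activity can require both Relish and Dorsal, while PGRP-LC, Imd, Tab2 and Kenny are dispensable. Cooperation at the promoter is only a possible explanation, and laboratories have obtained differing results, so test your own cells.

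Move the controls upstream. Silence MyD88, which should block induction, and Imd or Kenny, which should not. Show that the latter dsRNAs suppress an Attacin A reporter after four hours with heat-killed E. coli. If they also lower the Spätzle response, investigate stray Imd stimulation. If they spare it, start screening with one of them replacing Relish.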